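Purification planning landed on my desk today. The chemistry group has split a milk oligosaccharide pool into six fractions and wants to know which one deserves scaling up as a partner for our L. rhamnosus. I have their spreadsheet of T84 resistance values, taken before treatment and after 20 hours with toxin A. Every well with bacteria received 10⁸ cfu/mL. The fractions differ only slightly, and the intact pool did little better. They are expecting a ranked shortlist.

The obvious move is to sort the spreadsheet and recommend the top fraction. But synergy can vanish above 10⁷ cfu/mL, so I could be ranking noise. I need a working inoculum first, and it may be near 10⁵, a thousandfold below theirs.

1. I'll calibrate our toxin lot so that untreated monolayers retain about 20% of baseline TEER at readout.
2. I'll find a concentration of the intact pool that protects by less than 10% alone, trying 5 mg/mL first.
3. I'll wash the bacteria, since leftover MRS would contribute its own protection. Separate wells with 20% MRS will be my positive reference.
4. I'll set up tenfold steps from 10³ to 10⁸ cfu/mL, with and without the pool. Everything goes directly on the monolayer two hours before toxin, because the bacteria need contact.
5. After about 20 hours, I'll compute R = final TEER/baseline TEER, then percent protection = 100 × (R_test − R_toxin)/(R_reference − R_toxin). All three terms come from challenged wells.
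6. At each density, I'll subtract the bacteria-only and pool-only scores from the combined score. The largest difference sets the inoculum. If it lies at an edge I'll extend the range, and either way I'll confirm it independently.
7. I'll record final counts, pH and epithelial viability. Killed bacteria with the pool, live bacteria with lactose, and medium pH-matched with lactic acid will test simpler explanations.

I can't shorten this by choosing a dose that leaves toxin-free TEER intact, because excessive doses can pass that test. Nor should I avoid acidic wells or add buffer, as protection can accompany a pH around 5. Good growth doesn't establish protection either.

Only then will I retest the six fractions and rank their synergy. The 10⁵ estimate rests on a few experiments with one strain and cell line, so I'll also check the leading fractions tenfold on either side before recommending a scale-up.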